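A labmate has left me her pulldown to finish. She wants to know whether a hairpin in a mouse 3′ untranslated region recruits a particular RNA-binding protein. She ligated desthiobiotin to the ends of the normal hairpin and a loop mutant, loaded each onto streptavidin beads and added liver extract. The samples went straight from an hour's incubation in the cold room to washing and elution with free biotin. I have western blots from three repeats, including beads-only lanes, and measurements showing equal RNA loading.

Seeing desthiobiotin attached from the outset makes me pause, because that design can spoil a photoaffinity search for a small molecule's RNA targets. There, the tag or linker seems to brush against many transcripts, and the activated diazirine locks the probe onto them. The resulting background can swamp the real target even when competition looks convincing.

Does that apply here? Her samples went directly from binding to washing, with no photoreactive group and no irradiation. Nothing could turn a fleeting tag contact into a covalent one. The tag simply anchors a known RNA, and it is identical on both baits. I have no reason to rebuild them with alkynes or accept the losses from a later click step.

I'll quantify the bands on unsaturated exposures, subtract the beads-only signal and express each as a fraction of input. Then I'll compare normal and mutant hairpins within each repeat. If the normal hairpin consistently recovers more protein, I'll report loop-dependent association, noting that an extract experiment cannot tell us whether the binding is direct.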